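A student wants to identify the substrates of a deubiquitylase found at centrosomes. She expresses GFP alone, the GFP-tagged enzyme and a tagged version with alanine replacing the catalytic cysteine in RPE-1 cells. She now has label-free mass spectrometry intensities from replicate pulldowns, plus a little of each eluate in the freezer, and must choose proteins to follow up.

Most people would first select proteins enriched in mutant over wild type, expecting the dead enzyme to hold what it cannot cut.

**1. Why could that lose her substrates?**

A Cys-to-Ala mutant can retain free ubiquitin, which probably obstructs substrate binding. A real substrate may then come down only with wild type and fail her filter. Evidence for this is limited, and other deubiquitylase mutants trap well, so she should check her own.

**2. What can the frozen eluates tell her?**

She should blot them for ubiquitin, including the 8–17 kDa region. Strong mono- or di-ubiquitin bands confined to the mutant suggest obstruction. A high-molecular-weight smear is consistent with trapping.

**3. How should she choose candidates?**

She should compare wild type with GFP, separately compare mutant with GFP, and keep hits from either, starting at twofold enrichment and a 5% false discovery rate. Bait-normalised log2(mutant/wild type) then describes those hits without eliminating any. Reproducible wild-type-only binders stay, and go first if the mutant looks obstructed. Each still needs binding confirmation and a deubiquitylation assay.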